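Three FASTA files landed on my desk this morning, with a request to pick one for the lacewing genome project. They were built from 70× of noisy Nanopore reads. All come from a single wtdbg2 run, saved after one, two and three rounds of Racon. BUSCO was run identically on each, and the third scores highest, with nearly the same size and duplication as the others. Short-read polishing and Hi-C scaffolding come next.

Keeping the top scorer is the usual choice, and it can throw away genes and joins when separate runs use ordinary and homopolymer-compressed seeds. In that case I would compare BUSCO identifiers and consider merging. These files, however, descend from one run, so they share the same assembly graph and contig layout. Their scores reflect consensus corrections, and the earlier versions have no alternative joins to offer. I'll take the third file and proceed with Pilon, haplotig purging, a short-read k-mer check and scaffolding.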